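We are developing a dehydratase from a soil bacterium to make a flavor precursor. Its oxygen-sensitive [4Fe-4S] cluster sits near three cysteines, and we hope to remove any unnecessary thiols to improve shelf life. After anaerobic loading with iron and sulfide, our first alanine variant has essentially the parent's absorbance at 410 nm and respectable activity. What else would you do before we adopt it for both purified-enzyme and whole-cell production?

A quick approval could label a cluster ligand as unnecessary and leave you with a less stable catalyst. Chemical loading can fill a site that is one cysteine short, giving normal color and perhaps two-thirds of the usual rate. It does not show that the cluster survives air or that the enzyme works in cells.

Begin by purifying parent and variant together, with the same exposure to oxygen. Measure A410/A280 immediately and divide the variant's value by the parent's. Load both identically, desalt, and measure again at equal concentrations. A gap that closes only after loading warns of poor cluster retention.

To establish the residue's role, complete the set of singles, all three doubles and the triple. Compare folded proteins at equal doses in a linear assay. Deepening losses across the set support ligand roles. Put the triple through loading to estimate nonspecific color, and confirm cluster identity with EPR and iron and sulfide measurements.

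This masking is known from only a few proteins and may not apply to yours. Test whole-cell conversion directly before switching.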